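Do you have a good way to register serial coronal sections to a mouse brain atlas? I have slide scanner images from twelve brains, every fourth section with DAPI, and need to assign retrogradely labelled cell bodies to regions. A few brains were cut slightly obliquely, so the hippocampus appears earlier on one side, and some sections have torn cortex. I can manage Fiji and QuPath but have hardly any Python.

I'd use ABBA, a Fiji plugin that registers sections to the Allen atlas and works with QuPath without any Python.

1. Make one QuPath project per brain, check pixel sizes, and import it into ABBA.
2. Correct section order and left/right flips. Set spacing to four times the cut thickness, so 160 µm for 40 µm sections.
3. Position a few sections using landmarks such as the anterior commissure, and distribute the rest between them.
4. Adjust the atlas slicing angles until it reproduces your hippocampal asymmetry. One setting per brain usually suffices.
5. Register DAPI to the atlas Nissl channel with Elastix affine, then spline. Inspect every overlay.
6. Correct torn sections in BigWarp, placing landmarks only on intact tissue. Record lost cortex as missing data rather than zero cells.
7. Import the regions into QuPath, detect cells in the tracer channel, and export counts by region and hemisphere. Check several regions against hand counts.

Take your best brain all the way through first, and pool small nuclei or layers whose borders you can't trust in DAPI.

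If positioning is slow, DeepSlice gives a good first estimate from within ABBA. QuickNII with VisuAlign is a good alternative if damage forces you to align most sections manually.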